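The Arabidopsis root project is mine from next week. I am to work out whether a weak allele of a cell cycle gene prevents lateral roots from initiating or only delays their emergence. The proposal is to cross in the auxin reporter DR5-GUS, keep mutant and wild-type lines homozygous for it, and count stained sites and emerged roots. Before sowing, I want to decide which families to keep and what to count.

If I keep only reporter lines, any interaction between the transgene and the allele will look like the allele's own effect. Good roots on the reporter control won't help, because vigorous tissue can absorb a disturbance that compromised tissue cannot.

The precedent is in Drosophila eye discs. There, partial Cdc16 knockdown lets the morphogenetic furrow start but hampers its advance. Add dpp-lacZ and it never starts, though the reporter alone permits it. I can't assume that a plant reporter and a weak allele behave likewise, so I'll check.

I need a family homozygous for the allele and segregating for DR5-GUS. I'll grow the seedlings together at one temperature, in conditions where rooting could still deteriorate, and genotype them. Then I'll count primordia in cleared roots, along with emerged laterals, by anatomy alone. Blue spots can't be the score. Should carriers differ consistently, the transgene or something co-inherited is altering the phenotype. Should they match, the proposed design is fine.

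I'm keeping the segregating family and describing the allele from its transgene-free seedlings.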